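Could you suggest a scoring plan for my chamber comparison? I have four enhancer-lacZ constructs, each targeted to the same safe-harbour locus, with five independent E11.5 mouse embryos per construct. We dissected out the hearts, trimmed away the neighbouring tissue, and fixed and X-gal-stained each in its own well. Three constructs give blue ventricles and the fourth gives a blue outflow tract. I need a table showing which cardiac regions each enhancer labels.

Score the hearts as they are under a stereomicroscope. In an intact embryo of this age, blue in the liver may be missed or read as cardiac, probably owing to that organ's own colour and its position just below the heart. That is when sections prepared without xylene are needed to support a liver negative. Because you isolated the hearts before staining, the blue you see belongs to cardiac tissue.

Take ventral and dorsal photographs with fixed lighting, and include a nontransgenic heart stained for the same length of time. Hide the construct names, then mark each atrium, each ventricle and the outflow tract as stained, unstained or unscorable. A region torn off during dissection counts as unscorable.

With targeted integration, accept a regional pattern when at least two independent embryos show it. Fill each cell of the table with positive/scorable counts, and state in the legend that isolated whole hearts were examined and other organs were not assessed. Your comparison requires no additional histology.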